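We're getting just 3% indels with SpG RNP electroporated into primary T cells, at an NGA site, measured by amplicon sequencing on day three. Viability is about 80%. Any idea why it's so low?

Most likely SpG is simply weak with this guide. Its activity varies widely between NGA sites, and a short-lived RNP gives a slow enzyme little time to work. Poor delivery or a weak protein batch come next, since 80% viability doesn't show that anything got in.

You can separate these in one electroporation. Run wild-type Cas9 with a validated NGG guide against TRAC or B2M, SpG with that same guide, and SpG with yours. Wild-type should give over 70% knockout by flow cytometry after four or five days.

If wild-type fails, fix delivery. Activate cells with CD3/CD28 for 48 to 72 hours, then use about a million in 20 µl with 50 pmol protein and 125 pmol chemically modified sgRNA. On a Lonza 4D, start with P3 buffer and EH-115.

If only wild-type works, check that your SpG has nuclear localisation signals and cuts an amplicon in vitro, and replace it if needed. If SpG edits the control well, try two or three other guides and double the RNP, adding electroporation enhancer or polyglutamic acid. Harvesting later is unlikely to help, as most indels have formed by day three.

Should the site remain stubborn, try SpG mRNA for longer exposure, or the NGA-preferring VRQR variant. For a simple knockout, I'd move to an NGG site with wild-type Cas9.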